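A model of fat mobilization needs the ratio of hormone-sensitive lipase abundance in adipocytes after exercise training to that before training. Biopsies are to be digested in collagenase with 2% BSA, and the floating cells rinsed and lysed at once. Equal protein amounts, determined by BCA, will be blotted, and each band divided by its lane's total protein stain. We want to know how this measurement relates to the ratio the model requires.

Let a lane contain cellular protein C, residual albumin A and target signal T. We want T/C, but BCA and the stain respond to both proteins, so we obtain T/(C + A). Defining f = A/(C + A) gives:

Measured abundance = true abundance × (1 − f).

For the paired biopsies, it follows that:

Measured ratio = true ratio × (1 − f_after)/(1 − f_before).

The error cancels only if both albumin fractions match, which rinsing cannot guarantee. Nor can we assume f is small. Fat cells are protein-poor, while 5 µL of 2% BSA holds 100 µg. Added to 100 µg of cellular protein, that would halve the apparent abundance.

Repeated rinsing reduces A without reliably eliminating it, so the solution is to add no BSA at any stage. Digest in albumin-free buffer with 0.05% collagenase I for 45–60 minutes at 37°C, pass through 250 µm nylon, wash three times and lyse.

Evidence that this preserves yield is sparse. Check by counting the cells recovered from equal portions of tissue digested with and without BSA.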